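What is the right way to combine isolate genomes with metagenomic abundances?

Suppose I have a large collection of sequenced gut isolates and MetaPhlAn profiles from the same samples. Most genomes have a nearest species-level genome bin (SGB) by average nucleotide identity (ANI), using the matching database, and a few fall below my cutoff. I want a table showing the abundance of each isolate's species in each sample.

First, simulate reads from a few genomes in every bin and profile each genome separately, using your metagenomes' exact MetaPhlAn setup. Include bins with excellent ANI matches. MetaPhlAn relies on marker genes, so even the matching database can place a whole bin under another SGB, and a direct join would yield false absences or misplaced abundances.

Where tested members consistently return another label, adopt it for the whole bin. Where they differ, profile every member. Rescue your below-cutoff genomes by the same route, and build the table from the final labels.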